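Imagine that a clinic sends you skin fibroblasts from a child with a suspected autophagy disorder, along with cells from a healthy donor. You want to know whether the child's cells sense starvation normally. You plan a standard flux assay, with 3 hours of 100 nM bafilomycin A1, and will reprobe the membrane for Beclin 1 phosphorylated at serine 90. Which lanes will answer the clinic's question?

You need lanes that never saw the inhibitor. Although bafilomycin acts at the lysosome, this dose turns on S90 phosphorylation in well-fed HeLa, U2OS and MCF7 cells. If fibroblasts follow suit, which is unproven, a treated baseline could make normal sensing look weak. So begin by giving each donor four lanes, fed and starved, with and without drug. Divide phospho-S90 by total Beclin 1, and check whether the drug raises that ratio in fed cells. The pairs give you flux. For the clinic's answer, compare untreated starved cells with untreated fed cells.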